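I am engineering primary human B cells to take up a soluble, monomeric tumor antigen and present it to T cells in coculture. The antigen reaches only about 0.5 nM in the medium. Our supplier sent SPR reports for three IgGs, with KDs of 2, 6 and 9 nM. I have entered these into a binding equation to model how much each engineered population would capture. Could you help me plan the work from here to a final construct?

Build all three as membrane receptors and replace the calculated capture with measured values. Soluble IgGs this close in affinity can rank differently on B cells, even with monomeric antigen and matched expression.

Replace the endogenous receptor, include a nonbinding control, and compare cells within one narrow gate of Fab-stained surface immunoglobulin. Titrate singly biotinylated antigen from below 0.5 nM to saturation. Repeat with unlabeled antigen and a noncompeting detection antibody, keeping washes short and equally timed. Express background-subtracted binding as a fraction of its saturating value.

Then chase bound labeled antigen with excess unlabeled protein. Fit signal = background + amplitude × exp(−koff × t), and calculate the half-life as 0.693/koff.

Advance the construct with the greatest occupancy around 0.5 nM, using half-life as support, even if the supplier ranked it last. Confirm calcium signaling by crosslinking a low-nanomolar preload of biotinylated antigen with avidin, alongside an anti-immunoglobulin control.

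Support for such reordering is slim and its mechanism is unknown, so let your titration show whether it applies here.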